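The C450A mutation is supposed to give optogeneticists a control that ignores light. Yet I read that bacterial transcription factors carrying the mutated sensor switch off under hours of modest blue illumination, probably through an alternative reaction of its pigment. My general note is that closing the best-known route to activation needn't close them all.

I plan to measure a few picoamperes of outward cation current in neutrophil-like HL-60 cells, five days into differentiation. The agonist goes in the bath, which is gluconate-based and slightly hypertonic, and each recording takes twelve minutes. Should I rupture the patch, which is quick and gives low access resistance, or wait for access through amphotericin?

I'm trusting a channel to stay silent through a long exposure because its usual stimulus is missing, and that leaves room for other stimuli. Preventing swelling is my C450A, and prolonged dialysis is my blue light. In real neutrophils, dialysis activates the swelling-activated anion current despite mild hypertonicity, and gluconate is permeant enough to carry it. HL-60 cells may well share this, in which case I'd credit the agonist with a slow anion current.

I have nothing to deliver through the pipette, so I'll choose amphotericin perforated patch, watching for spontaneous oxidase activation. Twelve-minute recordings without agonist should stay flat, and changing to a chloride bath should add no outward current. If poor access forces me to rupture, I'll include 100 µM NPPB throughout, once I've checked that the agonist response tolerates it.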